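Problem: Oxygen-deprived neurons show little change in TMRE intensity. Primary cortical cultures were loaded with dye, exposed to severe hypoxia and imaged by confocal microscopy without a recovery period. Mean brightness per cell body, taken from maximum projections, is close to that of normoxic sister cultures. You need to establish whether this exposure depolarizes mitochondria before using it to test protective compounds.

Averaging a projection is customary, but it favors bright objects and treats them all as potential. After hypoxia, TMRE stains mitochondrial protein aggregates in worm muscle, including wild type, and their light can offset a real decline elsewhere.

**Diagnosis:** This explanation is unconfirmed in neurons. Search individual slices for compact puncta that are brighter than the adjoining mitochondrion and scarce in controls. If there are none, skip exclusion and seek another cause.

**Remedy:** Work on unsaturated, in-focus slices after subtracting the background of unstained cultures. Build a mask that includes faint mitochondria. Tune a spot detector against blinded manual marks and lock it for both conditions. Expand each spot by about one optical resolution width and remove it from the mask. Report each cell's residual median relative to same-day controls, listing puncta per field and excluded area separately.

**Verification:** Overlays should show little removed from controls, and FCCP should collapse the residual signal. Check the detector with an aggregate reporter, since small polarized mitochondria look similar. See whether your conclusion changes with exclusion or with detector settings.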